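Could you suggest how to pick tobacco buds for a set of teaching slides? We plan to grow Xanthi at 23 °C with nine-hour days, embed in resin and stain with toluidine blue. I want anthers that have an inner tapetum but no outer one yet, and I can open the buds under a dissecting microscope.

You will be choosing a hidden tissue by the look of its neighbour. That fails when the visible feature outlasts the state you want. Tobacco carpels, for instance, stay unfused for about two days after the inner tapetum appears, so "unfused" would be a poor guide to anthers with no tapetum.

Your target, however, falls within that interval, and your cultivar, temperature and day length are those for which the sequence is known. In such plants, carpel tips that nearly meet go with an inner tapetum alone, and the outer layer arrives around fusion.

Go ahead and choose by the carpels. Take buds whose tips are close but still visibly apart, with pistils around 0.9 mm, and embed them as usual.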